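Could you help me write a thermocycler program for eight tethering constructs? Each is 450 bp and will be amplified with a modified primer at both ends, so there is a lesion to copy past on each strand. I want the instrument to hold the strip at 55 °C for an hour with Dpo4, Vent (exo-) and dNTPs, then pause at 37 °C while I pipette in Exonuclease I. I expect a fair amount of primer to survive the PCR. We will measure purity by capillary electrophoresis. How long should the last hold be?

Adding the nuclease to the same tubes is customary, but with primers and dNTPs left in a Dpo4 and Vent (exo-) reaction it can produce primer dimers, which this single-strand nuclease cannot digest. That comes from practical experience, without a controlled test behind it.

End your program after the 55 °C hour. Immediately pass each sample through a silica column to strip out polymerases and dNTPs, then transfer it to exonuclease buffer with magnesium. Start a second program with 0.5 µl of heat-labile Exonuclease I per 100 µl, and set that 37 °C hold to 4 min.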